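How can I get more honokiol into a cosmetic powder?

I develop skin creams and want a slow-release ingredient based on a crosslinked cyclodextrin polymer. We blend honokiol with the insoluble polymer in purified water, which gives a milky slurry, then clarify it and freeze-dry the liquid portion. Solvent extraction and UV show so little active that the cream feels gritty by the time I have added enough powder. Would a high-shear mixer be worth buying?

Best answer: Faster mixing won't lift honokiol's equilibrium solubility, which is the likely bottleneck. Water encourages oily molecules to enter cyclodextrin rings, but they must dissolve before they can reach the rings or the gaps in the network. Clarifying then removes much of the polymer you wanted.

Put a spatula tip of carrier in absolute ethanol. If it remains a manageable solid, prepare a clear solution of 1 g honokiol in 100 mL ethanol and suspend 0.5 g carrier in it. After two days of stirring at room temperature in darkness, filter and let the retained powder dry at 25 °C for three days. Most of the honokiol will stay in the liquid.

This route can deliver something like tenfold more active despite the weaker binding. Experience with it is limited, so make water and 50% ethanol versions too, collect them the same way, and compare extracted honokiol per mass of carrier. Your assay also sees material stuck outside the particles. Using a simple dry blend as the reference, check that your product lacks crystals and an early release burst.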